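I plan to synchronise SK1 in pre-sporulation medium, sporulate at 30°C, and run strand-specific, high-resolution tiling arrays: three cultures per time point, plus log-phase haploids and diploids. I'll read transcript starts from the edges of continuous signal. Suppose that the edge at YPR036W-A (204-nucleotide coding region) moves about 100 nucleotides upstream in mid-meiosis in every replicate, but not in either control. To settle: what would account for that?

Let's follow the cell. It leaves pre-sporulation medium, meets nitrogen starvation in acetate, replicates its DNA and recombines. Hours later, Ndt80 switches on the middle meiotic genes, and that is about when our edge moves.

Could we be seeing starvation or handling, given that both controls are growing? Transfer responses should appear in our early samples, and harvesting affects every time point. A shift that waits until mid-meiosis fits the developmental programme better, although a starved, non-sporulating strain would test that directly.

Could the cell instead be making a separate, abutting RNA? Our probes cannot establish continuity, but that RNA would have to be on the same strand, only about 100 nucleotides long, and end so close to the gene that we see no gap. That is possible, but much less likely than an alternative start, which is common in yeast meiosis. Higher expression could also push a faint edge above threshold, but 100 nucleotides spans many closely tiled probes, well beyond ordinary boundary blur.

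We would therefore read this as a meiotically induced upstream start site, giving YPR036W-A an mRNA with a 5′ leader about 100 nucleotides longer. Ndt80 is a plausible driver, and 5′ RACE primed within the coding region would confirm the extension.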